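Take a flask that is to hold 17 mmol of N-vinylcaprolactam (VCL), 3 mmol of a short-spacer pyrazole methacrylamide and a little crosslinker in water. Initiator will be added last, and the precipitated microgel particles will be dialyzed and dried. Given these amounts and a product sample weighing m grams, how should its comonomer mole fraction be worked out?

Most people would write 3/20. Yet dialysis retains polymer and discards unreacted monomer, and this recipe gives comonomer-enriched particles, at worst VCL-free spheres with no thermal response.

Proton NMR areas count protons, so run the sample in deuterated chloroform with s moles of benzyl benzoate. For isolated peaks with integrals I and proton counts H, comonomer moles are n = s(I/H)/(I_standard/H_standard). At molar mass M, these weigh nM. Neglecting crosslinker, the remainder gives v = (m − nM)/139.2 moles of VCL.

If n/(n + v) exceeds 0.15, change to BPMA-L, a long-spacer methacrylate incorporated as fed at 5–15 mol%.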